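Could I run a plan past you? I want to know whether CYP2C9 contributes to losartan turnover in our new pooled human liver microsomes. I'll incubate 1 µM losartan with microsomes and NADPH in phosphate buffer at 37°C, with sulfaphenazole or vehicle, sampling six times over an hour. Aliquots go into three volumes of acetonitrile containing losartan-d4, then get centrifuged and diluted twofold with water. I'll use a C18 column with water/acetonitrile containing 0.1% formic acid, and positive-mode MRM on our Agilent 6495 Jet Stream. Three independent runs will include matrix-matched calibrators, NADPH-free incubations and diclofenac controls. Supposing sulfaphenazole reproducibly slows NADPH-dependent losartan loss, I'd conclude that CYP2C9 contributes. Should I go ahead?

My first concern is that sulfaphenazole is present in only one arm, so it could alter losartan ionization and imitate a metabolic effect. However, losartan-d4 should elute almost with losartan and experience nearly the same suppression. Even if deuteration separates them slightly, the inhibitor concentration should stay about constant over the hour. Any remaining bias would then scale every time point similarly and leave the fractional rate of loss intact.

Losartan contains chlorine, so I also wonder about isotope overlap. Its signal four mass units up is roughly one percent of the main peak, which matters little with a sensible amount of internal standard and also occurs in the calibrators. Metabolites are absent from those calibrators, but the carboxylic acid is fourteen units heavier and easily distinguished. The aldehyde intermediate is two units lighter, so its chlorine-37 form could enter the losartan channel. It would have to accumulate and coelute, though, and would then tend to hide turnover in the vehicle arm, shrinking the inhibitor effect.

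Could loss slow for some other reason? The vehicle arm accounts for solvent inhibition, while the NADPH-free incubations reveal adsorption or chemical instability. Glucuronidation should be negligible without added UDP-glucuronic acid. Sulfaphenazole is quite selective for CYP2C9 at customary concentrations, and diclofenac checks that the enzyme is active in this pool. CYP3A4 may sustain some turnover, but that is compatible with your claim that CYP2C9 contributes. Depletion could be modest, although that risks an inconclusive result and would not explain reproducible slowing.

I would go ahead as planned. If sulfaphenazole reproducibly slows NADPH-dependent loss and the controls behave, I would be confident that CYP2C9 contributes to losartan turnover in these microsomes at 1 µM, with little risk of an analytical artifact.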